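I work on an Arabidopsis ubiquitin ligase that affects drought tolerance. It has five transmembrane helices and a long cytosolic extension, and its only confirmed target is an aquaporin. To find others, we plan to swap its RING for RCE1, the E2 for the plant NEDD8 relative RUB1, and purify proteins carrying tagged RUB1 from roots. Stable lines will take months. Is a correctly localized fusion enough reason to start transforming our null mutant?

Localization cannot tell you whether the enzyme works. A multipass ligase fusion with its architecture preserved may be present in the cell and still mark next to nothing. Meanwhile, a small soluble piece can label a membrane protein, so the aquaporin does not oblige you to keep the helices.

Spend a few weeks in protoplasts first. Use a structure prediction to choose the smallest cytosolic domain likely to bind targets or ubiquitin, plus a longer piece that includes any adjacent binding region. Leave out the RING, join each to RCE1, and transfect these and your current design separately into mutant protoplasts with tagged RUB1. Ligase without RCE1 provides the background level.

After verifying expression, ask whether bulk RUB1 conjugates rise and whether the aquaporin becomes modified. Make stable lines only from fusions that do both, preferably two, because boundaries can alter yield considerably.

I am extrapolating from a single mammalian enzyme, and yours might recognize targets through its helices. The protoplast comparison will show which design is usable. Later, confirm that new candidates are ubiquitinated by the full-length ligase.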